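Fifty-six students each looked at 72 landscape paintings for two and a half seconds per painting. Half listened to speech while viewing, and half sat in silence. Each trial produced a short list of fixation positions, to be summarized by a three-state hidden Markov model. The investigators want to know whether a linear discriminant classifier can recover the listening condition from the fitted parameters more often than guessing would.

Begin with one trial. A few fixations constrain three states poorly, so where fitting ends depends on where it randomly starts. Accuracy for painting i is therefore a(i, s), a function of the seed s as well as the data.

The overall score is A(s) = Σ a(i, s)/72, summed over paintings. Averaging reduces seed variation, but what survives can rival a small effect and determine significance. A permutation test varies labels while s stays constant, so it cannot display that variation.

It follows that s must vary too. Specify at least ten seeds ahead of time and fit every model anew under each, always with three consistently ordered states.

Each classifier has only 56 scanpaths for roughly two dozen parameters. Hence retain the first principal component, letting nested cross-validation justify any others. Obtain each a(i, s) by cross-validation, deriving scaling, components and discriminant from the training portion, and never scaling by condition.

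Because condition belongs to students, shuffle it among students, with B about 2,000, and recompute the cross-validation. If b shuffled scores reach A(s), then p(s) = (1 + b)/(1 + B). Meaningless balanced labels should yield about 50%, so a substantial excess points to possible leakage.

No seed is privileged, and taking the maximum selects favorable noise. Thus present all seeds, each with its mean, median, empirical chance and p. Judge medians against shuffled medians, since skew can lift their baseline. Varying significance means fragility, and uniform significance means stable computation on this one sample.

A plausible, though untested, overall test averages A(s) over S seeds, shares the same shuffles among them, and uses the same formula. Its Monte Carlo error is the standard deviation of A(s) divided by √S. Increase S until this is small against the margin over chance.

Longer viewing or stronger effects may prove steadier. Finally, poor classification does not imply unchanged gaze, so also compare fixation counts and durations.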